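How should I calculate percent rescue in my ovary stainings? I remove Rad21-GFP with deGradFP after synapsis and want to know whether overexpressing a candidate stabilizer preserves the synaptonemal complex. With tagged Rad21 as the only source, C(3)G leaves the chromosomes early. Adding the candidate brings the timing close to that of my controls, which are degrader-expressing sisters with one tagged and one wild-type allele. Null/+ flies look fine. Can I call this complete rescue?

The usual calculation sets those sisters at 100%, but they are probably partly defective themselves. A null/+ fly assembles the structure from Rad21 that stays intact, whereas your sisters incorporate tagged Rad21 and then lose it. That can cause roughly half the full phenotype despite the wild-type allele. Your apparently complete rescue could therefore be only halfway to normal.

The essential repair is a baseline in which no Rad21 is destroyed.

1. Keep tagged Rad21 as the sole source in your experimental flies. Collect matching sisters without the degrader, both with and without the candidate. A parent heterozygous for the degrader will supply them, or you can run a parallel cross.
2. Relabel your present controls as a partial-loss group, and collect degrader-free sisters for them too.
3. Express the degrader in flies with only wild-type Rad21 to test toxicity, and score uninduced null/+ flies to test dosage. Both should agree with the new baseline.
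4. Verify that the complex initially forms normally in every group.
5. Stage chambers by size in equatorial sections, using about 30 ovarioles per genotype. Record when C(3)G turns nucleoplasmic with only dots on chromatin, since centromeric patches linger.
6. Compare each group with its uninduced counterpart by Mann-Whitney test, as shifts may be smaller than a stage.
7. Calculate each advance as the uninduced stage minus the induced stage. Percent rescue is then 100 × (1 − advance with candidate / advance without candidate).
8. Confirm the result with TEV cleavage at two different positions. If heterozygotes shift under both cleavage and degradation, toxic fragments are an unlikely explanation.

This advice rests on transgenic Rad21 in one tissue, and other groups have had mixed results. Your tagged share of the protein may also differ, especially with an endogenous tag, so use step 2 to see how far your old baseline moved.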